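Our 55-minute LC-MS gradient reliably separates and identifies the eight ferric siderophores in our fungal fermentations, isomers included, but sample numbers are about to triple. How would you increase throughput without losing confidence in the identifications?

I'd transfer the method to a 100 × 2.1 mm sub-2-micron or core-shell column with the same chemistry, at about 0.4 mL/min. Scale the gradient by column volumes, keep it shallow around the isomers, and compress the empty stretches. A 15 to 18 minute cycle is a realistic target and triples capacity.

Confirm identities by retention time and two fragments, keeping isomer resolution at 1.5 or better, since their spectra may be indistinguishable. Compare about 20 extracts on both methods, checking for ion suppression, and inject a mixed standard every 10 to 15 samples.

If one pair won't separate, screen everything quickly and rerun only samples containing that pair on the original gradient. On conventional HPLC, choose 2.7 micron core-shell particles to keep pressure manageable.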